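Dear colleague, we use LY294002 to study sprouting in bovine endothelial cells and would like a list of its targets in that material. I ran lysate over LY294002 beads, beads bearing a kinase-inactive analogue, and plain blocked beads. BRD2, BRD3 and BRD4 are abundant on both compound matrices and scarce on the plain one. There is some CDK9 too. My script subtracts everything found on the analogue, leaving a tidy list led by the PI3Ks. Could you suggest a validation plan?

First, restore BRD2, BRD3 and BRD4 to your list as putative direct binders, using the plain beads to define background. An analogue that has lost kinase activity can still bind bromodomains, so your subtraction can erase real targets.

Do not reassign them to CDK9 either. BRD2 and BRD3 lack BRD4's motif for recruiting it. Structurally diverse kinase ligands, VI16743 among them, enrich the three together, and no obvious acetyl-lysine mimic is required. For LY294002, competition and mutagenesis support direct binding, with affinity within a few-fold of that for PI3Ks.

Next, verify this in your bovine lysate with independent titrations of free LY294002, a BET bromodomain inhibitor and a CDK9-selective inhibitor. The free compound tests only specificity. The persuasive outcome is that the BET inhibitor releases the trio, while displacing CDK9 leaves them in place.

Last, locate the site with human BRD4 Y97A and Y390A, which alter the first and second pockets respectively. If you validate on beads that bind both domains, expect a competitor selective for one to look misleadingly weak, potentially by tens of times.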